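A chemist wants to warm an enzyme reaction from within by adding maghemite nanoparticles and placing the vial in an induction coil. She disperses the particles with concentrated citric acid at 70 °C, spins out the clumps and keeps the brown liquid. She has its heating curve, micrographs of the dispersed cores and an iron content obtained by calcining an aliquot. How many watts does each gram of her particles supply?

The answer follows from asking which iron contributes to each measurement.

Citric acid etches the oxide, so the liquid holds two pools. One is magnetic cores, at oxide concentration c. The other is dissolved complexes and paramagnetic fragments below about 3 nm, at iron concentration u. Calcination recovers both. Since the oxide is about 70% iron by mass,

total iron concentration = 0.70c + u.

Only the cores heat appreciably. For a heated volume Vₕ,

P = SLP × c × Vₕ,

where SLP is the specific loss power. Treating all the iron as cores therefore returns the true SLP multiplied by F = 0.70c/(0.70c + u). After warm acid treatment, F is often around one half, but it varies by batch. We need a measurement that isolates c.

Magnetization provides one. In strong fields the cores saturate, while the second pool responds almost linearly, as do the diamagnetic water and holder. For an aliquot of volume Vₐ,

m(B) ≈ σcVₐ + (a − d)B,

where σ is the cores' specific magnetization, a is the paramagnetic slope and d is the magnitude of the diamagnetic slope. The intercept belongs to the cores alone, whereas the highest-field reading includes unwanted iron. The procedure follows.

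1. Seal a measured aliquot of the final liquid, freeze it at 250 K and sweep to about 5 T.
2. Remove the diamagnetic background and extrapolate the straight high-field portion to B = 0, giving m₀.
3. Select σ for bare cores of the imaged size, roughly 50 A·m²/kg for 7–8 nm. A bulk value would exaggerate SLP.
4. Solve for c = m₀/(σVₐ). SI inputs give kg/m³, equivalent to mg/mL.
5. Find P from heat capacity × dT/dt, allowing for background heating and heat loss.
6. Evaluate SLP = P/(cVₕ), with the mass in grams.
7. Calculate F using the calcination result. Without citrate, u should vanish, so a citrate-free dispersion giving F far from one calls σ or the calibrations into question.

Because SLP is proportional to σ, it inherits that uncertainty. State σ and F together with field amplitude and frequency.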